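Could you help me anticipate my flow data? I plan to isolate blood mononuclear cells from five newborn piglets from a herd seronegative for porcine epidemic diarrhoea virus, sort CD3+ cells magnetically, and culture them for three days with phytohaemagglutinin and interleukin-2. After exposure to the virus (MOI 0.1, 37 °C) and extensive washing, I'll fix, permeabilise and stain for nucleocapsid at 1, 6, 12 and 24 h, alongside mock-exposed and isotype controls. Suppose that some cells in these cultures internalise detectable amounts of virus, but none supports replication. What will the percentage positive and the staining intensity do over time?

I picture myself as one of these T cells after three days of phytohaemagglutinin and interleukin-2: enlarged, endocytosing and probably cycling. Virions stick to me and I take some in. Washing removes the free supply, so at 1 h I hold about as much nucleocapsid as I ever will. Once I am fixed and permeabilised, the antibody sees that protein whether or not the virus could replicate.

If I am left until 6 or 12 h, my endosomes mature and proteases start destroying the cargo. Virions still on my surface may come inside, but they were already stainable, so that adds nothing. By 24 h I may also have divided, giving each daughter roughly half of what remains.

Could that division raise the percentage positive? Two daughters might both stay above the gate, but my negative neighbours are dividing too. I would have to outgrow them substantially while remaining detectable, and nothing here suggests that advantage. With a modest starting load, my daughters are likelier to slip below the threshold.

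Could I instead shelter virions or pass them to neighbours in a clump? Sheltering would slow the decline, and transfer would spread the same limited antigen more thinly. To create many new positives, I would need to carry several times the detection threshold and share it efficiently, which seems unlikely at this dose after extensive washing.

So I expect both the percentage positive and the staining intensity to be highest at about 1 h, perhaps hold near that level at 6 h, and then fall towards mock levels through 12 and 24 h. A dim remnant may persist, since the rate of loss depends on how quickly these cells degrade nucleocapsid. The median within the positive gate may fall less than the overall signal, because the dimmest cells keep leaving that gate. Neither measure should show a sustained rise.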